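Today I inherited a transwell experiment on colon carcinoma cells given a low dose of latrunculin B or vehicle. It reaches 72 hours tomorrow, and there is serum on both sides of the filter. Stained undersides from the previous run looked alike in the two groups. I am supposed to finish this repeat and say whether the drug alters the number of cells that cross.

An underside count arises from two events: a cell crosses, and it stays attached. Over three days in serum, some drop off, and disrupting actin can increase that number while the stain looks the same. Tomorrow I will therefore keep the lower wells and count their settled and viable floating cells too. I will scale floor and membrane field means by each surface's area divided by the field area, report the populations separately, and add them to estimate crossing, remembering that later division and death also affect the sum.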